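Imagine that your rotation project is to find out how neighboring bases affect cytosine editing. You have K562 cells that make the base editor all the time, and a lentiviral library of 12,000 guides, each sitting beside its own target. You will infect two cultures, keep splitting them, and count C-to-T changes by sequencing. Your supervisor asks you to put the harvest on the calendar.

An edited fraction reflects which cells have multiplied as well as which were edited. So patience can backfire. Around week three, even in huge cultures, editing may drop and duplicates may drift apart. Editor toxicity is a plausible, unproven explanation.

Write down days 10, 14 and 17. Those dates have narrow support, so test them by adding 3, 6, 21 and 27. Look for the stretch where editing is near its top and both cultures and adjacent days agree. Across that stretch alone, total each target cytosine's edited reads and divide by all its reads, separately for each culture.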